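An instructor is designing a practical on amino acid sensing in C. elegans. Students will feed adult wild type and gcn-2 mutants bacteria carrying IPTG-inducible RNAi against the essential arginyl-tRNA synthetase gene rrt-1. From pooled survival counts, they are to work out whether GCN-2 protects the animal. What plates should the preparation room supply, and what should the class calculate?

Start with what determines a group's mean lifespan. Write it as L = B × f, where B is that genotype's lifespan on empty vector and f is the fraction retained on RNAi. Since B can differ between strains, each needs its own identically induced empty-vector control. The evidence for protection is then D = f(wild type) − f(mutant).

Both fractions are measured at a particular induction strength, so D belongs to the dose as well as to the gene. At 1 mM IPTG, rrt-1 RNAi kills the two strains about equally early. At 0.25 mM, the mutants live roughly 10% less than wild type. It follows that inducing fully for a dramatic demonstration could teach the class that a protective gene does nothing.

A gap of a tenth is easily lost on one student's plate, so pool about 100 worms per group over several plates, with all four groups running together.

Have the preparation room induce both the RNAi and empty-vector liquid cultures with 0.25 mM IPTG before seeding, and have students calculate D from the pooled data.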